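A fluorescent tag alone can kill cells with poor protein quality control, probably through the strain of making it. If survival with a toxic protein is divided by survival with that tag, the vulnerable cells look deceptively robust.

Similarly, PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3, kills some leukaemia lines more readily than the inhibitor does, for unknown reasons. Counting that death as background swallows the drug's effect. Both controls inflict the damage being measured.

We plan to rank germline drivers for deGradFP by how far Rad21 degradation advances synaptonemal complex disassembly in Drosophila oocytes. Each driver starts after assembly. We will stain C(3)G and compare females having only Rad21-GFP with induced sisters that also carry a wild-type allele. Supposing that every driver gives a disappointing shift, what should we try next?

Both arms lose protein here, and damage common to both cancels out.

| Test | Comparator | What gets hidden |
|---|---|---|
| Toxic protein | Harmful tag | Vulnerability |
| IPA-3 | Lethal analogue | Drug effect |
| All Rad21 degradable | Some Rad21 degradable | Driver strength |

Although one Rad21 copy normally suffices, destroying incorporated subunits can give about half the full phenotype, perhaps because an attachment fails when any of its cohesins does. A good driver might therefore be discarded.

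Before seeking stronger drivers, rescore these against siblings with the same Rad21 genotype but no degrader. Reclassify the induced heterozygotes as partial-loss animals. Not every laboratory finds them affected, so check them against degrader-free heterozygotes, with about 30 ovarioles per genotype. Also run each driver and degrader in flies with only wild-type Rad21, so that toxicity cannot win the ranking.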